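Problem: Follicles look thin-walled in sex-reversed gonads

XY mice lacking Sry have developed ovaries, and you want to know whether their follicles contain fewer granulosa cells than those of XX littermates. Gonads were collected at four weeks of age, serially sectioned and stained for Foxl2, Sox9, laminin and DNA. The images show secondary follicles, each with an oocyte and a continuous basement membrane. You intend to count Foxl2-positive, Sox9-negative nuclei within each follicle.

Go ahead with that count. The same marker rule can mislead in fetal gonads undergoing sex reversal, such as XY Znrf3 mutants. There, supporting-like cells expand, acquire Foxl2 and appear to extend beyond the rete, so a Pax8 co-stain and transcriptome confirmation are needed. Your cells, however, lie within secondary follicles of a postnatal ovary. Their position between an oocyte and the follicular basement membrane identifies them as granulosa cells, and your existing stain is sufficient.

1. Code the slides so that the scorer does not know the genotype, and use the same imaging settings throughout.
2. Sample follicles systematically through each ovary from a random starting section. Follow each one through neighbouring sections so that it is scored only once.
3. Choose the section passing through the oocyte's nucleolus. Reject torn or folded profiles, and record atretic follicles separately under the same criteria for both genotypes.
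4. Trace the laminin boundary, leaving the theca and surrounding stroma outside it.
5. Set Foxl2 and Sox9 thresholds from negative controls. Count Foxl2-positive, Sox9-negative nuclei inside the boundary, using the DNA channel to separate touching nuclei. If counting is automated, check a subset by hand.
6. Record oocyte diameter, follicle diameter and the number of granulosa layers. Compare follicles with similarly sized oocytes, since an excess of younger follicles could by itself explain thinner walls.
7. For each mouse and size class, divide the total granulosa nuclei by the number of follicle profiles scored. Compare genotypes with the mouse as the experimental unit.

Report the result as granulosa cells per follicle cross-section. If you need totals for whole follicles, use a stereological method such as the optical fractionator.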